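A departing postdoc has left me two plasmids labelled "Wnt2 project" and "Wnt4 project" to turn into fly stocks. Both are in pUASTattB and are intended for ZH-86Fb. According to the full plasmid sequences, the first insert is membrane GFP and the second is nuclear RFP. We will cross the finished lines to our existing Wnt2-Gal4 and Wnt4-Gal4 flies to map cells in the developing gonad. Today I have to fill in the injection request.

The default would be to send the plasmids as they are and request a standard batch of each. Do the Wnt names on the tubes give me any reason to hesitate?

They would if I were expressing the untagged ligands themselves. Wnt2 and Wnt4 in this backbone can kill the injected generation with no Gal4 around, apparently because a little basal transcription is enough. For that job I would choose flanking gypsy insulators at the start, since sheer numbers might never deliver a founder. I would also test that choice, as the evidence is sparse and labs have had conflicting experiences with Wg.

My sequences, however, show ordinary fluorescent markers. The Wnt names refer to the drivers we will use later, and neither plasmid can make a ligand. The default stands.

I'll request 250 embryos per plasmid at ZH-86Fb under the facility's usual conditions, and compare the survival figures with its routine controls. Once transformants appear, I'll balance them, confirm fluorescence with a reliable driver and set up the gonad crosses.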